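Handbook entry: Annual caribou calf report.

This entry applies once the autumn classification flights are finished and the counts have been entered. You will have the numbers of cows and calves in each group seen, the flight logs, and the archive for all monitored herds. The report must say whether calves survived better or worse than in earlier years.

1. Compare flight dates. Later ratios can be higher despite deaths, possibly because mothers join visible groups late.
2. If dates differ, regress archived ratios on day and year, with random herd intercepts, separating growth from decline. Local estimates matter because outside evidence is limited.
3. Subtract daily slope × (survey day − reference day) from each ratio to align the years.
4. Repeat at both slope confidence limits and include sampling error, because even nonsignificant slopes can matter.
5. Report a change only if it withstands these checks, since timing or chance could otherwise explain it.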